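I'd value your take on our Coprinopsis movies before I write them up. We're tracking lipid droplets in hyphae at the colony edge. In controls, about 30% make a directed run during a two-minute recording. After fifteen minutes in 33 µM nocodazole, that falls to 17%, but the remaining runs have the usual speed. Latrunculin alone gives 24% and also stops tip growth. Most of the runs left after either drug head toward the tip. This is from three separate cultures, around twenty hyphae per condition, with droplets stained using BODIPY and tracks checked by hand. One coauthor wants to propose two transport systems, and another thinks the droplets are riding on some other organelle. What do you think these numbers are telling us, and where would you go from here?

My best bet is that the runs are largely microtubule based and nocodazole has only partly removed the tracks. Fewer runs at normal speed is what you'd expect if motors keep working on surviving microtubules, and 33 µM may be too low for a short treatment. The drop with latrunculin is small and could simply follow from stopping growth.

I wouldn't propose two systems yet. Hitchhiking is plausible, since lipid droplets ride on early endosomes in Ustilago, but these data don't test it, and the ideas aren't mutually exclusive. The tipward bias could reflect the polarity of surviving tracks or cytoplasmic flow, though growth-driven flow is a poor explanation after latrunculin.

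I'd go in this order:

- Reanalyze the existing movies. Plot each culture separately with its control, since your n is three and 30% versus 24% may be noise. Compare directionality with controls, and count tipward and rearward runs per droplet per minute. Neighboring objects moving together suggest flow, while a droplet overtaking them suggests active transport.
- Check the microtubules after your exact treatment, using tagged tubulin or immunofluorescence. This is the most informative new experiment. If filaments remain, titrate nocodazole in roughly twofold steps up to about 350 µM, since rapidly clearing bundles can take hundreds of micromolar in Podospora. That may not hold in Coprinopsis, so take the lowest dose that clears your hyphae. A 33 mM stock keeps DMSO near 1%. Match that in controls and check for crystals. Alternatively, try 30 to 60 minutes or benomyl at around 10 µg/mL. Either way, keep drug in the mount and include a washout to check for toxicity.
- Once the microtubules are gone, compare vehicle, each drug and both together. Runs that persist without microtubules but vanish with added latrunculin would support an actin contribution, provided you can exclude flow.
- Test hitchhiking with fast two-color imaging of BODIPY and a red endosome marker. A short FM4-64 pulse is an easy start, and tagged Rab5 is more specific. Look for shared starts, stops and reversals, and check single labels for bleed-through.

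If you're writing now, I'd say: "Nocodazole reduced the proportion of droplets making directed runs without detectably changing run speed, consistent with a role for microtubules." Report latrunculin alongside the growth arrest, and leave both models for the discussion.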